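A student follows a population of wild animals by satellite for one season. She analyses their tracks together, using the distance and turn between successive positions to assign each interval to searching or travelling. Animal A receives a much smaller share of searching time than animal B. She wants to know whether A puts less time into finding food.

**1. What else could explain the difference?**

A may search more loosely. With one shared search state, broad searching can be counted as travel, affecting animals unequally.

**2. How should she check?**

She should compare pooled hidden Markov models with two states and with three (focused search, broad search and transit). The third stays if, on mapped tracks, it captures winding stretches and reserves transit for rapid, directed movement.

**3. What would support her original reading?**

A would still search less with focused and broad search added together, although tracks alone cannot prove feeding.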